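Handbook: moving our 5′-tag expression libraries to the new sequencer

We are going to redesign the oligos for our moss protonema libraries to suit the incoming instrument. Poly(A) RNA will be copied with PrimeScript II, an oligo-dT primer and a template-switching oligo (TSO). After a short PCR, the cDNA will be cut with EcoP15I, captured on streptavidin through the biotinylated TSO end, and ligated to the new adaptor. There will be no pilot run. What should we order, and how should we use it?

Order 5′ biotin-TEG on the oligo-dT primer as well as on the TSO.

1. Specify the modification on both order lines. Labelling only the TSO looks sufficient for capture, but expect a bare oligo-dT primer to yield byproducts carrying its own sequence. Biotin-TEG suppresses them, according to bench experience that does not tell us by how much.
2. Give the TSO a PCR handle of its own, so that step 6 can distinguish the two cDNA ends.
3. Reverse-transcribe with each oligo at 1.2 µM in 10 µl, at 42°C for 60 minutes, and then hydrolyze the RNA.
4. Run three PCR cycles with the modified oligo-dT primer and a biotin-TEG primer matching the TSO, each at 0.3 µM. The modification might act during or after reverse transcription, so we keep it in both reactions.
5. Purify, digest, capture and ligate the new adaptor.
6. Amplify for twelve cycles from that adaptor and the TSO handle, because poly(A)-end fragments can now bind the beads too.
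7. Add the new adaptor lengths to the tag length, and gel-purify that size.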